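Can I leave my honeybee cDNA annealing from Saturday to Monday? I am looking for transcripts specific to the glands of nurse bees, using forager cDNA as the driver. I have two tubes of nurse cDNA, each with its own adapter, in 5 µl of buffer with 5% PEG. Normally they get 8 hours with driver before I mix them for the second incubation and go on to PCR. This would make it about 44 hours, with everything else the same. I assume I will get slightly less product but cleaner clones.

Take the 44 hours only if you also bring the PEG up to about 15% on Monday. Otherwise you risk getting no product at all.

Your library comes from a strand in one tube pairing with its complement from the other, which puts both adapters on one duplex. The long wait improves subtraction, but it also depletes free strands until pairing is extremely slow. Mixing in identical buffer does nothing to speed it up. On paper the yield declines gently, but in practice it can drop below what PCR recovers, even with more cycles. PEG crowds the remaining strands so that they anneal again.

Pool your tubes without a new denaturation and mix in a quarter volume of 55% PEG, which is 2.5 µl for your 10 µl. Leave that at 68 °C for 24 hours, then dilute, fill in and amplify normally.

The danger starts somewhere around 18 hours, though the evidence is narrow and bee cDNA may differ. Run your usual 8-hour version too, and compare a known nurse transcript with several shared ones by qPCR.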